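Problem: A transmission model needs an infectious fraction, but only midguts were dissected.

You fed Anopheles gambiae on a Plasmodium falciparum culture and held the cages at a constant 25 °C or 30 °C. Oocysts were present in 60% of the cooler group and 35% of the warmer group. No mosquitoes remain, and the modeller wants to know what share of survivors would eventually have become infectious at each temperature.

Solution: Multiply each oocyst prevalence, O, by a conversion probability, C, for the matching temperature. C is the chance that an oocyst-positive mosquito ever develops salivary gland sporozoites.

Reporting O alone assumes that heat does all its damage before oocysts form. Above 28 °C, however, established infections increasingly fail. Conversion is nearly complete at 25 °C, so report about 60% there. At a constant 30 °C, expect only about one in seven to convert, and report 0.35 × 1/7, or roughly 5%. Early losses are not counted twice, because C applies only to mosquitoes that already have oocysts.

Carry the uncertainty in both factors into the answer by multiplying random draws of each, allowing C at 30 °C to range from roughly a tenth to a fifth. Model mortality separately.

The 30 °C value rests on thin laboratory evidence. To check it, keep mosquitoes from your next feed, dissect 10–60 daily until gland prevalence levels off, and divide that plateau by O. Always remeasure for other species, field populations or fluctuating temperatures.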